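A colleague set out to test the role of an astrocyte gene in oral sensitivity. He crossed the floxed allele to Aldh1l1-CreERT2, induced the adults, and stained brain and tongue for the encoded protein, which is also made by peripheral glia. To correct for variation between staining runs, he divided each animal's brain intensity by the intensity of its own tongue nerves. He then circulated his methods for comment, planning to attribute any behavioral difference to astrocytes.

The normalization should be dropped because its denominator is likely to fall too. Schwann cells in the tongue can express Aldh1l1, and the driver can deplete a floxed protein in the nerves there. Dividing one reduced signal by another would understate the brain deletion and conceal the peripheral one.

He should treat tongue staining as an outcome, expecting it to be lower. This means staining tamoxifen-treated Cre-negative littermates in the same run, selecting glial regions with an independent marker, removing background, and comparing animal averages. Incomplete loss would be unsurprising, since some cells escape recombination and existing protein takes time to clear.

Support for this expectation is limited to one target protein, with marker overlap shown in tumor-bearing tissue. His own sections therefore need an Aldh1l1 and S100 co-stain, ideally backed by reporter counts in SOX10-positive cells. Unchanged intensity would call for checks of brain induction and nerve recombination.

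Finally, behavior could reflect Schwann cells, ganglionic glia or even liver. An astrocyte claim needs another driver or a local manipulation.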